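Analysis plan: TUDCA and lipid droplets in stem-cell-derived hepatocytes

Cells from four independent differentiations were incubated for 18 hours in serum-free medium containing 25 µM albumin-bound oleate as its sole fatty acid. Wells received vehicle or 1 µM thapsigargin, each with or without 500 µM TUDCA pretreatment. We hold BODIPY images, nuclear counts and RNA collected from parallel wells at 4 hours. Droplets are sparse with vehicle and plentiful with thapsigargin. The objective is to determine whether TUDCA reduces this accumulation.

The primary analysis will be a direct comparison of thapsigargin wells with and without TUDCA. Such a comparison can miss rescue under heavy palmitate loading, where much of the lipid forms without any stressor and a chaperone's effect may disappear. Our medium contains no palmitate, and its oleate produces few droplets unaided, so the existing plates answer the question without a loading series.

Integrated droplet intensity will be divided by the nuclear count in each well. Replicate wells will be averaged within each differentiation, which is the unit of analysis. We will report the mean paired difference and its 95% confidence interval, with the vehicle and TUDCA-only groups shown alongside.

Nuclear counts will be compared across groups to detect cell loss. CHOP and spliced XBP1 will be measured in the early RNA to confirm that TUDCA eased endoplasmic reticulum (ER) stress. A fall in both markers and lipid will be reported as support for an ER stress contribution under these conditions, with the qualification that TUDCA has other actions.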